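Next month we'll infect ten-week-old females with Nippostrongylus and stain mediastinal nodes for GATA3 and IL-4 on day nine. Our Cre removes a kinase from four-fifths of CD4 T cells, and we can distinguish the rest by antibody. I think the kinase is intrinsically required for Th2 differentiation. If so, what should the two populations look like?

Your intact cells will be a minority in a response that feeds on its own product. With few cells able to start that feedback, it may never build enough to carry anyone along.

So although the deleted cells should respond poorly, the kinase-positive fifth may look just as bad, probably because their neighbours provide too little IL-4. The evidence is thin and I can't promise this for your kinase, but it could make you abandon a correct hypothesis.

Two equally weak populations don't rule out an intrinsic requirement. Infect control littermates in parallel to see whether the undeleted cells are depressed, and rest your conclusion on mixed marrow chimeras. Equal parts of congenically marked control and mutant marrow should lift competent cells from 20% to 60%. Infect after eight weeks or more. If you are right, kinase-negative cells should remain impaired while control donor cells in the same mouse respond strongly.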